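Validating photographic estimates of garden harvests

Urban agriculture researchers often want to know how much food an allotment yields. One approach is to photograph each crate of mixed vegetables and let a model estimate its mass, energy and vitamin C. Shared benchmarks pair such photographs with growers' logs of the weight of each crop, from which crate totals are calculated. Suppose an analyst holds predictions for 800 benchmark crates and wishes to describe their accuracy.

The first task is to establish, without consulting predictions, that the benchmark's totals are physically possible and consistent with their crops. Direct scoring charges every logging mistake to the model. A single 45 kg excess among 800 crates adds about 56 g to mean absolute error, yet lifts a 200 g residual standard deviation to about 1,600 g.

Review the quartiles, standard deviation and extremes of each target in all splits. Then compare crop weights with customary pickings and verify their sums, since a reasonable crate mass does not guarantee reasonable components. View the photographs of doubtful crates. Repair entries only where independent evidence exists, recalculating mass and every nutrient. True bumper harvests are retained, irreparable records leave the corrected set, and all edits are documented. Poor prediction alone never warrants exclusion.

The same predictions are then scored against both label sets. For differences d, prediction minus reference, report mean(|d|) and Bland–Altman limits of mean(d) ± 1.96 × SD(d), alongside counts of repairs and exclusions. The original figures connect to published results, while the corrected figures better represent the model.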